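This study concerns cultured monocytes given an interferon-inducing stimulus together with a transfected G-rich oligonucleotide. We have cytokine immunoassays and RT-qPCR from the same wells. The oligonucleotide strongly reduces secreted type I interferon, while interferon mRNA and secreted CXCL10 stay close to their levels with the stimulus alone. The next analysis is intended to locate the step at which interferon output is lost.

We will measure translation and viability directly, because CXCL10 can escape a global translational shutdown that silences interferon. Its secretion therefore cannot establish that cells are healthy. About eight hours after transfection, we will compare polysome profiles from stimulated cells given the oligonucleotide or a control with thymines replacing its terminal guanines. Polysome loss will indicate global shutdown. RT-qPCR of the fractions, normalized to an equal RNA spike, will locate each transcript. IFNB1 moving lighter while CXCL10 moves heavier will indicate selective escape. Normal translation will direct us to secretion, stability and assay interference.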